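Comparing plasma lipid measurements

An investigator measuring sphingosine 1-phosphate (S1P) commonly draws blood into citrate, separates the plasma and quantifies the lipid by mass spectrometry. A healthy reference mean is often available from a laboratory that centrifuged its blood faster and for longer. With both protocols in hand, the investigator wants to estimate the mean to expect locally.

Although platelets store S1P, the gentler protocol need not read higher. Spinning at 2000 g or more for 20 minutes can raise S1P slightly, possibly by compressing erythrocytes. First count residual platelets in both preparations, because clearance varies unpredictably between laboratories. Platelet-rich plasma will read much higher. Only when counts confirm removal should 1000–2000 g for 10 minutes be expected to read somewhat below the harder spin. Evidence across laboratories is mixed, so split each donor's fresh blood between protocols and multiply the reference mean by exp(mean(ln(local/reference))).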